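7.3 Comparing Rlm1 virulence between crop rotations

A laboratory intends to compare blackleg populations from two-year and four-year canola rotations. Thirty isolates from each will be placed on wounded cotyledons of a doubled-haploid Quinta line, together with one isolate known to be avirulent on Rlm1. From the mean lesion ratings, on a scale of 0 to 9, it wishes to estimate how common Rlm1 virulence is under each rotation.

Counting high ratings can inflate both estimates. Rlm1 responds weakly in a doubled-haploid Quinta line, so avirulent isolates sometimes reach 7 or more. Isolates differ in this respect, and one well-behaved control gives no assurance.

Retest every high scorer side by side on Quinta, a validated Topas-Rlm1 line, which responds strongly, and the susceptible parent Topas DH16516. Read at 14 days, repeating with fresh inoculum unless the parent exceeds 8. Count the isolate as avirulent if Topas-Rlm1 resists, unresolved if it is intermediate, and virulent if it is fully diseased.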